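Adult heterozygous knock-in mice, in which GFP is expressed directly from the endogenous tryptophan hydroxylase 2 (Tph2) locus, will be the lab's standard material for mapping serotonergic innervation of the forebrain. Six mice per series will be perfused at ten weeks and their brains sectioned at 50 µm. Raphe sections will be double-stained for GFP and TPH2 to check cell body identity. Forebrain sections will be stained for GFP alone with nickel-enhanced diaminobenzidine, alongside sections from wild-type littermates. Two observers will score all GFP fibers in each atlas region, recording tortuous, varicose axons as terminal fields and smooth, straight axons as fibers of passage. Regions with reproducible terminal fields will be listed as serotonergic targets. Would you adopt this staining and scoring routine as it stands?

The signal begins with transcription from the Tph2 locus. Because GFP is expressed directly, it reports current or recent expression, so cells that used the gene only during development will not remain labeled at ten weeks. The raphe double stain checks that reporter and enzyme coincide.

The insertion may disable one Tph2 copy. However, the other still supports serotonin synthesis, and GFP detection does not depend on transmitter content. A partial reduction would have to create or abolish a region's innervation to alter a list of targets, a much larger effect than a shift in fiber density.

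GFP must next reach the forebrain. As a soluble protein, it spreads through axons and varicosities, with weeks of continuous expression available to cover millimeter distances. Unlike serotonin, it is not released and taken up by neighboring neurons through transporters, so it should remain in the cells that made it. Perfusion fixes it there, and nickel-enhanced immunostaining amplifies the signal from thin fibers without needing native fluorescence. Endogenous peroxidase or nonspecific antibody binding could also deposit product, but both would appear in the wild-type sections.

The stained fiber is then converted into a score. A cytoplasmic label fills passing axons as well as terminals, so counting every labeled region would turn tracts into targets. The routine prevents this by scoring smooth, straight fibers separately, and 50 µm sections retain enough axon length to judge shape. Varicosities do not prove synapses, but serotonin is often released without conventional junctions, so a regional target does not require them. Occasional fixation beading would not also make a straight tract tortuous, and two observers and reproducibility across six mice guard against sporadic misreadings.

None of these risks undermines an anatomical map of serotonergic targets. The staining and scoring routine should be adopted as it stands.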